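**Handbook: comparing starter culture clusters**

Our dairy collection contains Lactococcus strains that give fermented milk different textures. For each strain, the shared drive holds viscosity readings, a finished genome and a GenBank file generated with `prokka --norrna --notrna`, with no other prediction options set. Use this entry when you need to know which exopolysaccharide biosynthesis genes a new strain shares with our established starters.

1. Read the annotation command. When Prokka predicts RNAs, it normally deletes coding sequences that overlap them, and antiSMASH should then receive raw DNA. Our command turns RNA prediction off, so no RNA can have displaced a gene.
2. Submit the stored GenBank files to antiSMASH, using loose detection strictness to include saccharide clusters. These files preserve the locus tags used in our records.
3. Pair genes by protein similarity and neighbourhood, because product names vary.
4. Confirm empty cells with tblastn as usual, since any gene caller can overlook a gene.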